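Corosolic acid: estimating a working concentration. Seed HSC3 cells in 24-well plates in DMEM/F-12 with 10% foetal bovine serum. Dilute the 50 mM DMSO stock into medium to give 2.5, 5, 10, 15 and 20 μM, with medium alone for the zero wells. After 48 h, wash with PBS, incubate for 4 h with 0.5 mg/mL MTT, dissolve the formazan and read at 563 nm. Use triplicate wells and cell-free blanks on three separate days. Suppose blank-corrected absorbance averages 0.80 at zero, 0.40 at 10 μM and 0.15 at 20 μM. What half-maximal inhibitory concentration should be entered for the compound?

The absorbance at 10 μM is 0.40/0.80, or 50% of the untreated value, which puts the half-maximal inhibitory concentration at about 10 μM. The further fall to about 19% at 20 μM is consistent with a dose-dependent response.

The zero wells contain no DMSO, so any solvent toxicity would be counted as an effect of the compound. However, making 10 μM from a 50 mM stock is a 5,000-fold dilution, leaving 0.02% DMSO, and even the top dose contains only 0.04%. Both are below the 0.1% routinely tolerated by cultured cell lines, and appreciable growth inhibition generally requires something approaching 1% or more. The solvent is far too dilute to account for a halving of the signal or to shift the estimate meaningfully.

The direct reading therefore holds. Enter an IC50 of approximately 10 μM for corosolic acid in HSC3 cells, measured by MTT after 48 h in medium containing 10% serum, and use 10 μM as the working concentration for roughly half-maximal inhibition.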